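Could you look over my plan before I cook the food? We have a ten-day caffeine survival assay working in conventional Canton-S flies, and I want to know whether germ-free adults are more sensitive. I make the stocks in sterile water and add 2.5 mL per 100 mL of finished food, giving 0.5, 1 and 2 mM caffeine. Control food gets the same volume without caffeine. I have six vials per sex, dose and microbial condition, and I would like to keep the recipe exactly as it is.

Keep your recipe. The time to change one is when it carries the compound in DMSO. At 2.5%, that solvent can kill germ-free adults even though conventional flies tolerate it, so you would redesign around 0.25% or less and test the vehicle in each microbial condition. Your 2.5% addition is water, which means your zero-dose food is already free of organic solvent. You need no stronger stocks or separate vehicle pilot.

1. Prepare your usual 40× stocks at 20, 40 and 80 mM. Check that they have dissolved, then filter-sterilize them.
2. Add 2.5 mL of stock or sterile water per 100 mL of finished food, and feed both microbial groups from the same sterile batches.
3. Run age-matched germ-free and conventional flies together, recording deaths daily by sex and vial.
4. Confirm that the germ-free vials have stayed sterile.
5. Measure caffeine's effect against each group's own zero-dose control, then compare those effects.

A larger effect in the germ-free group would support greater sensitivity to caffeine in the food.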